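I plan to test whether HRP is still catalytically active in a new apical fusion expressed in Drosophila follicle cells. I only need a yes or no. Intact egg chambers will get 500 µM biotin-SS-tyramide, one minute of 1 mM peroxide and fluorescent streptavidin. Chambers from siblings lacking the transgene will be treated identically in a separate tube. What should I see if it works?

Most people would ask about endogenous biotin and peroxidases, but your siblings account for those. A subtler issue is that you're detecting a product that can drift from its maker and persist elsewhere. Under these conditions, expect the brightest staining on the basement membrane, probably because radicals overrun nearby targets. Anyone mapping neighbours would need less substrate or a shorter reaction to bring biotin into register with bait.

That drift misleads only when you draw conclusions from position, however, and you're asking about activity. Transgene-dependent biotin requires working HRP wherever it lands, and it can't reach controls in another tube. Run the standard reaction, image whole chambers at matched settings, and count staining clearly above the siblings, basal rim included, as a yes.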